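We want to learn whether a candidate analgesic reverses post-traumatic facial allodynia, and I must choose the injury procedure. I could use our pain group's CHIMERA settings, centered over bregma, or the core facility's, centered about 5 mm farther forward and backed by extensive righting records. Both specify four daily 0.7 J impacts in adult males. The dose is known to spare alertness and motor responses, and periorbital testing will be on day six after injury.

Sedation masquerading as pain relief is the usual fear, but this dose leaves the animals alert and able to withdraw.

The real choice is between two locations, one of them recommended by records of an outcome we aren't treating. An insult can reliably cause one effect at a given spot and barely cause another there. A treatment test then fails for want of anything to treat.

The core's records document loss of consciousness. At its forward position, vehicle-treated mice are likely to have nearly sham thresholds, leaving the drug almost nothing to reverse. We could discard a useful compound while believing the injury had been thoroughly validated.

I'll use the pain group's settings. Bregma impacts produce periorbital allodynia under this schedule, and the equally long righting delay after forward impacts is no evidence that they do too. I'll hold the head to external landmarks and ink the piston to confirm placement. Because the published effect size rests on few animals, I'll size the drug study from our own bregma pilot. Injured vehicle mice must fall clearly below shams before I interpret the drug comparison.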